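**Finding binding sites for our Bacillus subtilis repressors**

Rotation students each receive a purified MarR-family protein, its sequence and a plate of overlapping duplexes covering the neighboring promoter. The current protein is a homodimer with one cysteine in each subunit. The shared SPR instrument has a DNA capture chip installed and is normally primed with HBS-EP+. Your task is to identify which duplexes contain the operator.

Most people would use the buffer already loaded, then add salt if everything bound. That leaves oxidation untested.

1. Supplement running and dilution buffers with fresh 1 mM DTT before screening. One oxidized cysteine can make all duplexes respond strongly, probably by linking dimers into heavier multimers.
2. Inject 10, 100 and 1,000 nM, with unrelated DNA as a control, because real sites may be weak.
3. If binding is uniform, repeat with pre-reduced protein first, because salt, dilution and competitor cannot break disulfides.
4. Compare reduced and oxidized samples, because evidence is sparse and MarR proteins differ.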